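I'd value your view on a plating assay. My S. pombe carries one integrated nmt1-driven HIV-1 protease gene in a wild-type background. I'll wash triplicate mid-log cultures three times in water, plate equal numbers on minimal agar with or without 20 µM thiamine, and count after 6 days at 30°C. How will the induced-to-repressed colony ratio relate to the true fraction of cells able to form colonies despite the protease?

The ratio should be a good direct estimate of that fraction, within counting and plating error.

My first thought is whether leaving out thiamine could cost you colonies by itself, since that would look just like protease toxicity. For that to happen, the cells would have to depend on an outside supply. Wild-type S. pombe makes its own thiamine and grows well on minimal medium without it. Indeed, nmt1 is part of that biosynthetic pathway, and using its promoter for your construct leaves the native gene working. Six days is ample for colonies on either medium, so I don't see that shifting the counts.

Then I think about timing. Washing removes external thiamine, but the internal pool must be diluted by growth, so full induction takes roughly 16–20 hours. Sensitive cells may divide a few times before stopping, which gives microscopic clumps far short of a countable colony. Both sets of plates receive the same washed cells, so losses from handling and ordinary plating inefficiency cancel.

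I'd therefore divide induced by repressed colonies for each culture, correct for any dilution difference, and report the mean and spread of the three ratios. A value of 0.01 means that about 1% of otherwise colony-forming cells can grow under induction. If the induced plates are empty, give an upper limit, which is roughly three divided by the total repressed colony count for the same plated amount, at 95% confidence.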